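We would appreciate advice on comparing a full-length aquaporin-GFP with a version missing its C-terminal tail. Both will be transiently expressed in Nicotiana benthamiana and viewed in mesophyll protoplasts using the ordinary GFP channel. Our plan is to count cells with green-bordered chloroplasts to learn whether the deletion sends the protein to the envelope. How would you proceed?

Establish that the borders are GFP before counting them. Chloroplast autofluorescence can create the same pattern in your channel, despite chlorophyll's red emission, so either construct could score positive with nothing in the envelope.

For each construct, check by lifetime imaging whether the borders contain the decay component seen in clearly labeled plasma membrane. Failing that, compare them at fixed settings with GFP-free cells infiltrated and prepared alike. Count a cell only when its borders have GFP's signature or are far brighter than those controls, and coincide with an envelope marker.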